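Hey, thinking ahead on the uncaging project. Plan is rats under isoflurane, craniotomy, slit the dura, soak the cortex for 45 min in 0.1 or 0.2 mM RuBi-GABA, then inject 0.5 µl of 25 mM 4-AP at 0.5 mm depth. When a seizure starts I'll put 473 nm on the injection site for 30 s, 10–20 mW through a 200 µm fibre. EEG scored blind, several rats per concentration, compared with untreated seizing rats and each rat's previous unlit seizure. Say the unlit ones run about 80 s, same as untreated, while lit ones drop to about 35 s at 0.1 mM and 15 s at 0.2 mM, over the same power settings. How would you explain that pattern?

If I imagine wrongly crediting GABA while every control looks fine, the gap I come back to is illumination, because neither untreated rats nor unlit seizures show what light does alone. Putting 10–20 mW through a 200 µm fibre for 30 seconds could warm nearby cortex by roughly a degree or two and alter firing. But the power settings are the same at both concentrations, so a light-only effect should shorten both groups equally. It cannot explain 35 versus 15 seconds, and mild warming is, if anything, more likely to promote seizures than stop them.

Could more cage mean more absorption and therefore more heat? Somewhat, but blood and tissue already absorb most of the blue light that isn't scattered back out, so doubling a submillimolar absorber would mainly redistribute the same small heat input. I can't see that plausibly cutting seizures by 80%. An effect of the intact cage is also unconvincing, since unlit seizures match untreated ones at about 80 seconds.

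My explanation is therefore concentration-dependent photorelease of GABA. The cage has little effect on duration in the dark, and blue light frees GABA, which acts mainly through GABA-A receptors to inhibit and shunt neurons at the focus. At 0.2 mM more is released, so seizures end during illumination, whereas at 0.1 mM weaker inhibition lets them last until about the end of the pulse. A vehicle-plus-light group would quantify any small contribution from the laser, but I would not expect it to change that reading.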